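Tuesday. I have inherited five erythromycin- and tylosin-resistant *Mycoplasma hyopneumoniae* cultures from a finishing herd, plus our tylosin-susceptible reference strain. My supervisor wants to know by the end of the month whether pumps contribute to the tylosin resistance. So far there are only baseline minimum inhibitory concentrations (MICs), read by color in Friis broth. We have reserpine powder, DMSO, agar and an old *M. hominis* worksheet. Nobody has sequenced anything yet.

I need paired MICs with and without reserpine, but I cannot copy the worksheet's 20 µg/mL. That much inhibits *M. hyopneumoniae* on its own. A well that stays red because reserpine delayed acid production looks just like one where tylosin worked better. I do not know how large that error would be, and halving the dose might not remove it.

My starting point is 5 µg/mL, roughly 8 µM. It can permit normal growth and still bring some MICs down by hundreds of times. The support comes from closely related laboratory strains, though, and mine came from a farm.

First, I will set up about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine, identical DMSO and no tylosin. When the control turns, probably around 48 hours, I will take the highest dose that has kept pace. Catching up the next morning does not count. If even 5 lags, I go lower.

Second, I will plate the reference and representative resistant cultures on drug-free agar every 24 hours for 96 hours. Counts with and without my chosen dose should overlap.

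Third come the MICs, which I can start at 5 µg/mL during those checks to meet the deadline. A 1 mg/mL DMSO stock diluted 1:100 in broth, at 100 µL per 200 µL well, gives that dose in 0.5% DMSO. Every culture gets reserpine-only and solvent-only wells.

Fourth, I will divide each MIC without reserpine by its partner with reserpine, looking for at least fourfold on repeat runs.

Finally, I will sequence 23S rRNA domain V. Without a target mutation, a pumping strain might become almost susceptible. With a change at 2058 (*E. coli* numbering), it might move just two- to fourfold and stay highly resistant. A mutant that does not move would reassure me about nonspecific inhibition.

My report can support efflux, but it cannot name a pump, since reserpine affects several families. Nor can it rule efflux out, since this dose may block pumps only partly.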